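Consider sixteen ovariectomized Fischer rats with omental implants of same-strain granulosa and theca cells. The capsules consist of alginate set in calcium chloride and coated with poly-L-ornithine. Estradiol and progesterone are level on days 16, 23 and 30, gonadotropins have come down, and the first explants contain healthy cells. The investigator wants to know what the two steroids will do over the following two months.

Measure estradiol every week through day 90, and allow for a partial decline from days 40-60 with unchanged progesterone. The procedure follows from what makes up each reading.

First, write the treated mean as T = C + G, where C is background and G is the graft's contribution. Ovariectomized rats with empty capsules supply C, and ovary-intact rats supply the physiological reference.

Second, with clearance unchanged, G tracks output. The fraction retained is therefore

R = G90/G30 = (T90 − C90)/(T30 − C30).

Extending the early plateau simply assumes R = 1, overlooking any later change in the gel.

Third, ask whether another measurement can replace T. Progesterone cannot, because it may hold while estradiol drops. FSH and LH may remain suppressed, with inhibin possibly restraining FSH. Capsules may remain whole, viable and nearly free of fibrosis. Nor can R be borrowed, because outcomes vary unexplainably among labs: coated omental capsules can decline where uncoated subcutaneous beads can sustain twelve weeks of output. Direct weekly estradiol, read beside the other hormones, is thus the essential step.

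Fourth, testing the gel requires varying only the gel. Consider matched capsules set in strontium chloride, at a concentration piloted for integrity, viability and secretion. Strontium can prevent visible calcification along with the decline, which makes the gel a better first suspect than luteinization when only estradiol falls. Give this group its own empty controls, since strontium acts on bone.

Fifth, a gel effect predicts diverging curves. Compare R and within-animal slopes after day 40, especially across days 60-90, and apply von Kossa stain to early and late explants. Mineral and decline with calcium alone implicate the gel. Decline in both groups, or climbing progesterone, calls for examining cell loss, oxygenation and luteinization.

Support for strontium is narrow, and stiffness remains an alternative to calcification. Longer periods, different sites, other cells and mismatched grafts each require retesting.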